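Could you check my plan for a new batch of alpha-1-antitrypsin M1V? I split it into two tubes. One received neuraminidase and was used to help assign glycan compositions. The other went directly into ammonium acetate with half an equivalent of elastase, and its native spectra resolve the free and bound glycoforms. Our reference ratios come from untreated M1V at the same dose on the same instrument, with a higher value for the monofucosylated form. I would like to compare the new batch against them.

References become misleading when the protein is digested before binding and the expected values come from intact material. Desialylation removes M1V's fucose advantage even though the fucose stays attached. Your neuraminidase tube, however, served only for peak assignment. The inhibitor that met elastase kept its sialic acids, just as the reference material did, so your existing values apply.

Go ahead with the usual comparison. Pair peaks that differ by one fucose, 146 Da, and otherwise have the same composition. Your assignment spectrum will help distinguish one sialic acid from two fucoses, which differ by only about 1 Da. For each glycoform, divide complex intensity by free inhibitor intensity, using at least three independent incubations. Compare each mean and its uncertainty with that glycoform's own reference, under your normal tolerance.

Keep the mono- and non-fucosylated references separate, and expect the monofucosylated ratio to be the higher one. You do not need a binding series on digested protein to answer this question. Describe the results as relative complex formation, because these ratios are not equilibrium binding constants.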